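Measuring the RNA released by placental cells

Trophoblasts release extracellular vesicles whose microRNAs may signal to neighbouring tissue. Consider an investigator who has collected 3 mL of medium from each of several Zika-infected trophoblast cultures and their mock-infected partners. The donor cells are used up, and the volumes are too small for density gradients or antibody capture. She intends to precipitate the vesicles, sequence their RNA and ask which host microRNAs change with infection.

A list made this way could credit vesicles with RNA that arrived with virions. Both particles precipitate, so only the infected samples gain viral genomes and any virion-associated host RNA. Deleting viral reads neither identifies that host RNA nor restores sequencing depth.

The remedy rests on flavivirus virions being more heat-sensitive than vesicles. Clarify the medium at 5,000 × g for 1 hour at 4°C. **Add RNase A to 1 U/mL, without detergent, and then heat at 56°C for 1 hour.** Disrupted virions expose their RNA while surviving vesicles protect theirs. Heat alone removes infectivity but leaves traces of viral RNA, and RNase alone cannot enter virions.

Spin out denatured protein at 3,000 × g for 15 minutes at 4°C. Precipitate the supernatant with ExoQuick-TC, drain thoroughly and lyse in strong denaturant. Process mocks identically.

Support comes only from West Nile virus, and some cargo may be lost. First compare untreated, heated and fully treated spare medium by plaque assay and viral RT-PCR of the pellets, and confirm that vesicles survive. Maintain containment until inactivation is verified.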